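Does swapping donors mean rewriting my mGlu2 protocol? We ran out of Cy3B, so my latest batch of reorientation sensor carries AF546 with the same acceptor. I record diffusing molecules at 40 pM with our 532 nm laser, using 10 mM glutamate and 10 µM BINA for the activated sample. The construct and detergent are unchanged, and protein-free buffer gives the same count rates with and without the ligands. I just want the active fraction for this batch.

Keep your recipe, including the 10 µM BINA.

A donor swap calls for a different dose when it takes you to 488 nm excitation, as AF488 would. There BINA raises the fluorescent background and can obscure single receptors. You would then start at 1 µM, a working value that preserves visible bursts and full reorientation when glutamate is saturating.

Your AF546 is excited at 532 nm, where 10 µM works, and your blanks show that the ligands add no counts. Lowering the dose would gain nothing and would introduce another difference from your earlier samples.

Acquire at your normal power and run your normal burst search. As always, take a background rate for each channel and condition, multiply it by the burst duration, and subtract that from the burst's counts. Determine leakage and the other correction factors for the new dye pair, then fit the histogram and take the active state's share of the total. Compare that share with your Cy3B value, because peak positions can move when the donor changes.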